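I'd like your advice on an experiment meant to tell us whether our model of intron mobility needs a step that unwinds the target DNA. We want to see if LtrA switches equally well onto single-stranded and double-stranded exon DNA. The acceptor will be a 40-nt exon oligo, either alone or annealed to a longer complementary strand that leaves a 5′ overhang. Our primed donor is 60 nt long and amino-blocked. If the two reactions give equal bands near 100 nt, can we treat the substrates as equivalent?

Equal bands would not settle it. LtrA makes cDNAs of about that size by switching onto additional donor molecules, even blocked ones. With your overhang, it can copy the complementary strand as well.

Put four reactions on one gel, all containing enzyme and primed donor. Add the single-stranded acceptor to the first, nothing to the second, the duplex to the third and only the complementary strand to the fourth. The second and fourth reveal signal that cannot be acceptor switching.

If either shows appreciable product near 100 nt, clone and sequence the bands from the complete reactions. Map each read against the primer, acceptor, complementary strand and full donor. Then try multiplying each intensity by the fraction of reads joining donor to acceptor.

Is that correction certain to give the true ratio? No. Its accuracy is unverified, and amplification or cloning could favor either kind of product.

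Compare raw intensities if both controls are negligible. Otherwise, treat them as upper bounds, and keep equivalence out of your model until sequencing supports it.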